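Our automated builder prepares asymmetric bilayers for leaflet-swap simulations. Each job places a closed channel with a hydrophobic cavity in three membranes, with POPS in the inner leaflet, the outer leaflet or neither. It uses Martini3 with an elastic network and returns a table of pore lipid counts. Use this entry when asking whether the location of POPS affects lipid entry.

The usual practice is to solvate each arrangement once, but that can leave water in a pore that would dewet atomistically. Lipid entry may then be too low, and a leaflet effect may exist only while the pore is wet.

1. Build every arrangement both wet and dry, so that hydration is controlled.
2. In dry builds, clear the cavity water and prevent its return with a water-only potential, V = ½k(R − r)², for distances r < R from the cavity centre. Tune k and R, starting near 1.1 nm, so that surrounding regions stay hydrated.
3. Restrain all backbones at about 1 kJ/mol/nm², because the sphere is stationary.
4. Run tens of microseconds per condition across independent builds, because lipids exchange slowly.
5. Tally water, headgroups, tails and distinct lipids against any atomistic data, since this approach rests on one channel.
6. Report wet and dry leaflet effects separately, because they may describe intermediate and fully closed states respectively. Imposed drying cannot show how common either is.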